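A glowing malaria parasite is easily mistaken for one full of four-stranded RNA. The dye QUMA-1 is selective for that structure in human cells, but in fixed parasites much of its light comes from DNA, as digesting the DNA reveals. Selectivity depends on what else is present, so a label taken into new surroundings may gather extra targets.

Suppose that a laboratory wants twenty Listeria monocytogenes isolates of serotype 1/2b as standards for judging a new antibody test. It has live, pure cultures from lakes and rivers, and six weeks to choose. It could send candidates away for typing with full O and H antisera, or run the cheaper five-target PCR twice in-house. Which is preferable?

The PCR, like the dye, earned its reputation in one population and would be applied to another. If wild strains of other serotypes give the same bands, they will enter the standards, and a good antibody test will be blamed for missing them.

Surface waters do contain such strains. The supposed 1/2b signature, prs plus LMOf2365_2059 only, appears in a 4b clone that lacks LMOf2365_1900. It also appears in 1/2a strains that lost lmo0737 and gained LMOf2365_2059. A second run detects the same genes and corrects nothing. The laboratory should choose the antisera and insist on both panels, because O antigens separate 1/2b from 4b, while H antigens separate it from 1/2a.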